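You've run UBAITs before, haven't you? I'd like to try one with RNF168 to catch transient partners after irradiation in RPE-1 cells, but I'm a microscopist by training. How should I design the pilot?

No, I'm an AI and haven't done bench work, but I'd start with imaging and a western blot before paying for mass spectrometry.

- Build RNF168 with an N-terminal His-FLAG tag, a flexible linker and C-terminal ubiquitin ending at Gly76. Use K48R ubiquitin as a precaution, since with some baits Lys48 chains may send the conjugates to the proteasome. Make a matched ΔGG control, which cannot conjugate.

- Use doxycycline-inducible lentivirus at near-endogenous expression, because excess RNF168 spreads along chromatin. Check your selection marker, since hTERT RPE-1 cells are hygromycin resistant and often tolerate puromycin.

- Image first, looking for FLAG foci that overlap γH2AX and normal 53BP1 recruitment an hour after 2 Gy. RNF168's ubiquitin-binding motifs could bind the fused ubiquitin and impair targeting.

- For trapping, compare both constructs untreated and one hour after 10 Gy, starting with two or three 15 cm dishes each.

- Lyse in 8 M urea with 20 mM NEM, sonicate and purify on nickel resin. Gentle lysis leaves much of your catch in the chromatin pellet.

- Blot for FLAG and H2A or H2AX. Success is a ladder specific to the active construct, with histone signal above the bait that ideally increases after irradiation.

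Keep induction short, around six to eight hours, because conjugates formed beforehand can mask the response. If the pilot works, send four biological replicates of each condition for mass spectrometry. If the fusion won't localize or trap, try a longer linker, then TurboID with a short biotin pulse.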